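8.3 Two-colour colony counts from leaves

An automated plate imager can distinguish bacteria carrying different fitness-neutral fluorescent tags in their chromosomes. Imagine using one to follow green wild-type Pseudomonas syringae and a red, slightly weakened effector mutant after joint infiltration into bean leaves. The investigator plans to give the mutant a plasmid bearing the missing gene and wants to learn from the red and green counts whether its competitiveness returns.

The answer depends chiefly on when the leaves are harvested. Imaging replaces selective plating, but the bacteria behave the same way in the leaf, where plasmid rescue of a subtle effector mutant develops after the defect is already measurable. Rescue is undetectable at four days and no more than partial at seven. By fourteen days, much or all of the lost ground is regained. An early plate, however accurately counted, therefore gives no grounds for rejecting the construct.

Build the plasmid with the gene's native promoter and ribosome-binding site. Pair the green wild type 1:1 with the complemented red mutant, and separately with the red mutant carrying empty vector. Image platings of both inocula, then of leaf homogenates from days 4, 7 and 14, using three replicates and repeating the experiment. For each sample, calculate:

Competitive index = (red/green at harvest) ÷ (red/green in the inoculum).

The empty-vector pairing matters because an uncorrected mutant can also approach an index of 1 late in infection. Score complementation from the day 14 images, accepting it when the complemented index is significantly greater than the empty-vector index.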